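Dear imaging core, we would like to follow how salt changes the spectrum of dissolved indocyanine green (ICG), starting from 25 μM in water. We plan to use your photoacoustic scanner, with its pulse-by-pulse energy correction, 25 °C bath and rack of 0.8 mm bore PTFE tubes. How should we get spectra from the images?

Laser fluctuation is the usual concern, but the energy correction covers that.

Your question is about a solution, however, and your sample will be closely surrounded by solid. Extensive surfaces catch molecules through many feeble contacts, much as beads meant to isolate one DNA-binding protein pick up a crowd of others.

Here PTFE catches aqueous ICG, which appears to aggregate on it. Even without salt, expect a ring, more nearly equal bands and a peak about 20 nm too red. You could mistake changes at the wall for solution chemistry.

Include identical tubes of water and of absorbance-matched copper and nickel sulfate. View the cross-sections first, then outline whole tubes, subtract background and calibrate on copper. If nickel reproduces its cuvette spectrum while ICG alone is ringed and shifted, test other tubing, requiring a filled disc and cuvette agreement before interpreting the salt series.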